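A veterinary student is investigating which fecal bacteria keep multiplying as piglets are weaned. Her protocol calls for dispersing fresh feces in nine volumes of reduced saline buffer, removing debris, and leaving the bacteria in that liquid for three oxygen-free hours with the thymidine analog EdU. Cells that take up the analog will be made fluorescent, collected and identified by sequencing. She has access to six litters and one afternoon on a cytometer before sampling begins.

**1. Which part of her protocol most threatens the experiment?**

The incubation liquid does. With mouse feces, such dilute supernatant leaves almost every cell unlabeled, probably because it does not sustain DNA synthesis. Replacing half with reduced BHI broth brings labeling close to that in broth alone. Piglet material may behave differently, so she needs to check.

**2. How should she spend her cytometer afternoon?**

She should read samples incubated in supernatant containing 0, 25, 50, 75 and 100% reduced BHI with hemin, each given 20 µM EdU anaerobically for three hours at 37°C. For each mixture, she divides positive events by DNA-stained cells and subtracts the corresponding value for a clicked control without EdU. She then adopts the lowest broth percentage that roughly matches pure broth.

**3. Will the sorted taxa be those that were multiplying inside the piglets?**

They may not be. The assay shows what can replicate in her chosen medium and favors abundant, fast growers. Some bacteria also grow without labeling, so she must confirm that a taxon can label before interpreting its absence.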